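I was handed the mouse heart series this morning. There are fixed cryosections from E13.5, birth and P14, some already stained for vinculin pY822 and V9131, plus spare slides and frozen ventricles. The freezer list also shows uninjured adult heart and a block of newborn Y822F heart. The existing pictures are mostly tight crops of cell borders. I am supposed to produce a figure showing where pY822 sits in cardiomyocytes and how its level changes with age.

Ordinarily I would threshold total vinculin and measure phospho-signal inside that mask, but here that would throw away most of what I want. In developing heart, pY822 is mainly in cytoplasmic puncta that V9131 doesn't label. Switching to V4505 won't help, since it misses them too. A conformational change might bury the epitopes, though that isn't proven. Either way, poor overlap won't tell me the stain failed.

First, I'll keep all three ages and add the adult as a low-signal comparison. I expect strong staining at E13.5, plenty at birth and little at P14.

Second, I need independent boundaries. I'll stain the spare slides for pY822 with alpha-actinin to identify myocytes and N-cadherin to identify junctions.

Third, those border crops have to be replaced. I'll take high-magnification single confocal planes of entire cells at matched settings, because thick projections would pile the puncta together. The figure gets separate channels, a merge and insets running from interior to edge.

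Fourth, I'll stain the Y822F block alongside wild-type newborn sections. That mutant can't be phosphorylated at the site, so authentic puncta should vanish. If the block is unusable, I'll fall back on phosphatase and a second phospho-antibody, and say that these are weaker controls.

Fifth, I'll set thresholds from the negative controls and measure background-subtracted pY822 over the full myocyte area. For location, I'll calculate mean junctional intensity divided by mean cytoplasmic intensity. A value at or below one means no junctional enrichment. I won't make a pixelwise "fraction phosphorylated" map, since the two antibodies see different pools.

Finally, I'll run the frozen ventricles on a denaturing blot. The phospho-band divided by the total band should fall with age, in step with the images.

I shouldn't let pictures of junctional pY822 from infarct borders or epithelial cultures steer me, because those patterns don't predict normal development.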